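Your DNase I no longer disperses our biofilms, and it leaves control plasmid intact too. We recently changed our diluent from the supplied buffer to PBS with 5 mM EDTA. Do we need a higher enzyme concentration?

No, more enzyme is unlikely to help, because the EDTA is inhibiting it. DNase I needs magnesium and calcium, and EDTA binds both.

- Make a fresh dilution from the original stock in the supplied buffer, or in 10 mM Tris at pH 7.5 with 2.5 mM magnesium chloride and 0.5 mM calcium chloride. Avoid simply supplementing the PBS, since its salt lowers activity and its phosphate can precipitate calcium.
- Rinse any EDTA from the biofilms, then treat at your previous concentration.
- Confirm activity by incubating 1 µg of plasmid with 1 unit for 10 to 15 minutes at 37°C. The band should disappear. If it survives in the supplied buffer, try a fresh vial.

If you want EDTA for dispersal or to stop the reaction, add it after digestion.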